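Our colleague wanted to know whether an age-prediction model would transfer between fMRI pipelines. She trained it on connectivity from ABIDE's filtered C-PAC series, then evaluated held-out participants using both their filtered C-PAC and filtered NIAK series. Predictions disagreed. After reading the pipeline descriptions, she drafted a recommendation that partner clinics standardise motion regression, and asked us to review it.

These files come from separate batch jobs, whose labels can include steps that never ran. ABIDE's "filtered" NIAK series equal its unfiltered ones, while the other three pipelines are band-passed, so her transfer test also changed filtering. She should calculate each subject's maximum absolute difference between variants, where zero reveals duplicates, and inspect spectra for attenuation above 0.1 Hz. She should then filter both unfiltered sets identically, retrain, and measure the surviving disagreement. Much may remain, but recommending standard motion regression requires testing that step on its own.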